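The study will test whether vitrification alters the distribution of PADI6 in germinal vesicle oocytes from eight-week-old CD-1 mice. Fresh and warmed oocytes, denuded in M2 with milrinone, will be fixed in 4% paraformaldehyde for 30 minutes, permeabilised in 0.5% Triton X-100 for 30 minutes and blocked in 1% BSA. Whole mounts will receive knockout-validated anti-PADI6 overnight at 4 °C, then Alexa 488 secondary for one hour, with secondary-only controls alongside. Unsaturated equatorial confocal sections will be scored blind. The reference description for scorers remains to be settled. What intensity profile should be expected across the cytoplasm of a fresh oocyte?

PADI6 is a component of the cytoplasmic lattices, which extend throughout the oocyte, so the protein itself should be broadly distributed outside the germinal vesicle. Whether the fluorescence follows it depends on specificity, optics and antibody access. Knockout validation and secondary-only controls address specificity, although neither shows that staining reaches the centre. Optical attenuation through roughly 40 µm of fairly clear mouse cytoplasm should be modest. The zona admits IgG, and the Triton treatment is ample to open membranes.

The abundance of the antigen is harder to dismiss. An oocyte contains about 25 ng of protein in 200 pL. If PADI6 makes up a few percent, its concentration is tens of micromolar, whereas antibodies are typically applied at tens of nanomolar. Binding sites therefore exceed free antibody locally by around a thousandfold. Incoming molecules are captured near the surface, and labelling advances only as the outer sites fill.

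Assuming a diffusion coefficient of 1 to 10 µm² per second in fixed cytoplasm, that front would move roughly 10 to 30 µm during the overnight primary incubation. The secondary, meeting densely bound primary for only an hour, would advance perhaps 2 to 8 µm. Both figures are crude, and epitope masking would increase them, but the radius is nearly 40 µm. A uniform protein could thus appear convincingly cortical, though results differ between laboratories on whether such staining produces a false rim. This matters for the comparison, because vitrification could alter permeability or lattice packing and change the rim without relocating PADI6. Blind scoring would preserve that artefact.

The reference description will therefore specify a bright peripheral band fading to a dim interior, identified as the likely result of limited antibody penetration. That profile is probable, though its width is uncertain, and it should not be scored as evidence of cortical localisation. As the one safeguard, a subset of fresh and warmed oocytes will be physically sectioned before staining, exposing centre and periphery equally, and any claim of redistribution will rest on those sections, where fresh cytoplasm should label approximately evenly.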